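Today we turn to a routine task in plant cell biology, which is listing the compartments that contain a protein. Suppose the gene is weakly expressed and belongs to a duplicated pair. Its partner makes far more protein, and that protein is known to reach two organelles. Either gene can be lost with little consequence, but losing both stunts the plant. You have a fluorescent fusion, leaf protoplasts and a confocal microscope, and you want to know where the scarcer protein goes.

Most people would express the fusion from its native promoter in wild type and list whatever lights up. The flaw is that a weakly expressed protein can be undetectable in one compartment while its abundant, redundant paralog is present. You may saturate the first organelle with laser power and still see nothing in the second. Genetic background therefore has to become one of your variables.

Begin by obtaining a verified knockout of the paralog. Choose the healthy single mutant, since a stunted plant has too much else wrong with it. Then transfect knockout and wild-type protoplasts side by side with the native-promoter fusion. If you remember one step, remember this one, because it looks for the missing pool while leaving the promoter alone.

Next, give wild-type cells the fusion under a strong promoter, such as UBIQUITIN10. This asks whether making more protein brings the second compartment into view. Include the tagged paralog to show that you can detect that compartment, and use cells with only the organelle dye to establish background for each genotype.

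Wait about a day. Hold the settings constant between genotypes, and expose for the faint organelle. Examine individual optical sections, because projections can manufacture overlap. For every preparation, note what fraction of cells is positive.

How do you read the outcome? A location seen in both the knockout and the overexpressing cells is supported. One seen only with overexpression might be mistargeting. Measure your transcript in the knockout in case it has risen, and seek independent evidence through wild-type organelle proteomics or compartment-specific complementation. Stable native-promoter plants may be too dim to exclude anything.

Finally, name the conditions behind every location, and claim neither a wild-type amount nor competition for import. Support for this approach is still narrow and qualitative, so a second knockout allele is a worthwhile check.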